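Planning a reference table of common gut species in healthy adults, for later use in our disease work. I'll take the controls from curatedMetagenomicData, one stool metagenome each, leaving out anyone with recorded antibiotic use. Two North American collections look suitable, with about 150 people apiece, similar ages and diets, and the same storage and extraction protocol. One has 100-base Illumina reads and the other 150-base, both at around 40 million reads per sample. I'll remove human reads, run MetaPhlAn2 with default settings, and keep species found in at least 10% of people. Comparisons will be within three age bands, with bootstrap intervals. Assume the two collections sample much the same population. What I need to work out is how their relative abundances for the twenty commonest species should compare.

The obvious difference is read length, so I want to know whether it favours some species over others. MetaPhlAn2 maps reads to clade-specific markers, adjusts for marker length and normalises to a total, so any uniform change in mapping yield cancels. Longer reads lose slightly more positions at marker ends: for a 1,000-base marker, about 85% of starts fit, against 90%. Only the variation in that loss between species survives normalisation, and I would roughly estimate it at a few percent of each abundance. Both lengths are ample for specific mapping.

I also wonder whether the extra sequenced bases improve detection. That could matter for trace organisms, but at 40 million reads even a species at 0.1% contributes roughly 40,000 reads, enough to sample its markers well. With storage and extraction matched, the largest usual technical differences are already removed.

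I therefore expect the twenty commonest species to have closely similar abundances in both collections, with no important read-length shift. Variation between people will dominate, especially for patchily carried species such as Prevotella copri and within age bands of about 50, so neighbouring ranks may swap. Pooling is reasonable, keeping the collection label.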